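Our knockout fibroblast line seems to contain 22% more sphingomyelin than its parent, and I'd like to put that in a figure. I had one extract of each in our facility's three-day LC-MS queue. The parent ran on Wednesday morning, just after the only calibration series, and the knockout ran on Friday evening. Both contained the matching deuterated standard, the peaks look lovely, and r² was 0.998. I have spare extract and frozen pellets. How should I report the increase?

Remeasure before reporting it. Sphingomyelin's response relative to its own deuterated standard can wander over a few days, and a slope about a fifth steeper by Friday would explain your entire result. Wednesday's r² cannot exclude that. Two single readings are also noisy: their relative difference has a standard deviation near √2 × CV, or about 21% if the assay's coefficient of variation is 15%.

Extract several independent cultures per line and inject them alternately in one session, beside fresh calibrators in 2% albumin. Scatter about six injections of pooled extract among them.

Fit area ratio against concentration as R = a + bC, weighted 1/C. Check for r² above 0.99 and at least six standards within 25% of nominal, then use C = (R − a)/b. The pool should read level throughout, with a CV no higher than 25%. Report the difference between lines with its confidence interval.

If the repeat must span plates or days, request a curve per plate and use whichever passing curve ran nearest each sample.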